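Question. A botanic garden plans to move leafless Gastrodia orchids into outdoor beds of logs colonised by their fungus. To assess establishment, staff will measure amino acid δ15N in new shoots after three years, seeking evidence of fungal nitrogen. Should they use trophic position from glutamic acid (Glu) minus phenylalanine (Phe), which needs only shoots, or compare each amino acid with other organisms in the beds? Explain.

Model answer. The first option relies on an internal reference that passes through the very process being assessed. Such a reference can rise along with the signal and mask it. Something similar occurs when a bead-bound protein captures a partner: binding can improve its own retention, so expressing partner per retained protein makes strong and weak binders look more alike.

Glu carries the enrichment acquired in the fungus, and Phe is meant to preserve the source value. In mycoheterotrophs it does not. On the limited evidence available, Phe gains 11–20‰ over the fungus and Glu almost nothing. A well-supplied orchid would score like an autotroph, and staff might abandon successful beds.

They should take the second option. Within replicate plots of about 2 × 2 m, they should sample young, fungus-free shoots, several autotrophs and pure fungal tissue. For Glu and Phe individually, they should calculate shoot minus autotroph mean, then shoot minus fungus. Fungal nitrogen uptake is supported when the first comparison is clearly positive for both, and the second is larger for Phe.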